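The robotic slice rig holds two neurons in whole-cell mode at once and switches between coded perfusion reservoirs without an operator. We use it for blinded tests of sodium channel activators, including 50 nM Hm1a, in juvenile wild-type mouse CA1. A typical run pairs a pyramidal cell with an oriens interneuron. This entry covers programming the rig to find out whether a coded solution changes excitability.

1. Make synaptic stimulation the main routine. Automated ladders of long current steps can miss an activator, probably because they bypass amplification in the dendrites.
2. Set current clamp near −60 mV, cap holding current at 50 pA, and use blocker-free solution to keep the circuit working.
3. Calibrate Schaffer collateral shocks separately for each neuron, accepting four to six spikes per ten shocks at 1 Hz. Cells that fail half the time reveal small voltage gains.
4. Lock both intensities and replay them after the solution switch. Disable automatic adjustment, which would cancel the main outcome, the change in spike probability.
5. Then allow recalibration to 50% firing. A final-to-initial intensity ratio under one supports increased excitability.
6. Use coded vehicle runs of equal length as the reference, and compare groups because ten trials are noisy. Never subtract the pyramidal channel as background, since Hm1a should raise firing probability in both cells with inhibition present.
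7. Log fiber volley and field EPSP slope, because the input itself may change.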